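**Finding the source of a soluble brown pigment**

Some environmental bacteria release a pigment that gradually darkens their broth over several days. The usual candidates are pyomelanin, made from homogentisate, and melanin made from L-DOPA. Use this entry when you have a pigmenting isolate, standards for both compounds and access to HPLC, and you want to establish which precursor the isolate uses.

1. Watch a pilot culture to learn when browning begins, because the hour depends on your conditions.
2. Collect supernatant at the first visible colour. Waiting for stronger colour can lose most of the homogentisate within half a day, even as darkening continues.
3. Bracket that onset at intervals of 12 h or less, because the timing evidence comes mainly from one strain.
4. Acidify and freeze cleared samples promptly to slow oxidation before HPLC.
5. If brown broth lacks homogentisate, sample earlier before excluding pyomelanin. L-DOPA alone proves little, since unpigmented cultures can contain it.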